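To predict what share of mosquitoes will carry transmissible malaria, researchers often count those with parasite cysts in the gut. In hot conditions, many of these infections stall before the salivary glands. Counting cysts more carefully cannot correct the overestimate, but dissecting glands can.

Researchers tracking nerve decline in ageing flies often measure stained branches. These can stay long while their terminals lose synaptic proteins, so better length measurements would still miss the damage. In each case, the convenient sign appears in successes and failures alike.

**Exercise**

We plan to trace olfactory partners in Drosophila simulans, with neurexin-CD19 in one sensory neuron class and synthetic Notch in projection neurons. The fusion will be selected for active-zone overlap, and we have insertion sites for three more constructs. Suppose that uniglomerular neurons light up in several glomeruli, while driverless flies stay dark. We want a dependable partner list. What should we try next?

**Solution**

Selection rested on a sign that a failing construct can also display, so refining that sign may simply select another failure. Overlap matches the cysts and the branches, while partner-only activation matches gland infection and intact synapses. Dark controls exclude spontaneous reporter activity, but the extra cells could still be false connections.

In D. melanogaster, enriched neurexin fusions can label non-partners, probably through ligand outside synapses. Syntaxin, Dpr10 and DIP-gamma fusions can too. Laboratories obtain mixed results, so this explanation needs testing in your species.

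Build two replacements, placing CD19's extracellular domain after synaptobrevin's transmembrane segment or at syndecan's amino terminus. Pair them with a receptor carrying neuroligin's intracellular domain. Whatever their staining looks like, count labelled uniglomerular neurons outside the donor glomerulus. A suitable ligand should bring this count down to driverless levels while still labelling the donor glomerulus's own neurons.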